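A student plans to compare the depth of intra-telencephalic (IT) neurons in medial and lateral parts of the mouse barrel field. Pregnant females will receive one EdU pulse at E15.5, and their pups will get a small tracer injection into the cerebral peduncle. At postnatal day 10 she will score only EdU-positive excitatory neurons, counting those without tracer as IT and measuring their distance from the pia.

Question 1. When is it unsafe to call untraced neurons IT?

It is unsafe when the sample includes E12.5-born neurons. Small subcortical injections and callosal tracing both miss them, so exclusion gives them an unsupported identity and could distort birth order.

Question 2. Does that apply to her sample?

It does not. She scores only excitatory neurons born at E15.5, after extra-telencephalic production has ended, and the E12.5 cohort never enters her counts.

Question 3. How should she proceed?

She needs no callosal injection. She should count the untraced EdU-positive excitatory neurons as IT and compare their depths as planned.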